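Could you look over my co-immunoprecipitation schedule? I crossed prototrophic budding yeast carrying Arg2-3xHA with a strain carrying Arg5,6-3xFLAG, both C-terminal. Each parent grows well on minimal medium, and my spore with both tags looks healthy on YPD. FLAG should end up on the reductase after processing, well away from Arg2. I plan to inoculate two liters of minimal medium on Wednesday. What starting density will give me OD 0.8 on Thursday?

It may never get there, so postpone the flasks. C-terminal tags on Arg2 and Arg5,6 can be harmless separately and cause arginine auxotrophy together, even though processing should leave Arg2's partner, the kinase, untagged. Known contacts cannot vouch for the whole assembly, and YPD supplies arginine.

Wash your strain, both parents and untagged cells. Spot tenfold dilutions from OD 0.5 onto YPD, minimal, and minimal plus 1 mM arginine. If yours alone requires arginine, relocate a tag and retest. Repeat this in any mutant, where a different pair may fail.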